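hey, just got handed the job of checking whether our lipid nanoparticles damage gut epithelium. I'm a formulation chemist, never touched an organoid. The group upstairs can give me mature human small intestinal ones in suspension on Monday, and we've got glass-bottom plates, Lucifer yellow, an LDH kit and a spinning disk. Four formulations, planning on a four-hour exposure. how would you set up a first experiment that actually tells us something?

I'd use Lucifer yellow for barrier damage, and supernatant LDH for cell death. First ask upstairs whether they're apical-out. Ordinary basal-out enteroids face inward, so particles would hit the blood-facing side. For oral delivery, request apical-out ones (about three days' notice) or monolayers.

Run each formulation at your intended dose and tenfold higher, in triplicate, with 20 to 30 enteroids per well. Include formulation buffer, 2 to 5 mM EGTA as a leaky control, and Triton-lysed wells for maximum LDH. Spike particles into lysate too, since lipids can distort that assay.

At four hours, collect supernatant, add 100 µM dye and image after 30 minutes at 37°C. For apical-out ones, score the percentage of bright lumens per well. Healthy basal-out ones can pump the dye inward and look leaky. This varies between cultures, so check untreated wells first. If they load, wash and score retention over 90 minutes instead, adding EGTA only after loading to confirm it dims them. Use wide-bore tips throughout, because torn enteroids look just like toxicity.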